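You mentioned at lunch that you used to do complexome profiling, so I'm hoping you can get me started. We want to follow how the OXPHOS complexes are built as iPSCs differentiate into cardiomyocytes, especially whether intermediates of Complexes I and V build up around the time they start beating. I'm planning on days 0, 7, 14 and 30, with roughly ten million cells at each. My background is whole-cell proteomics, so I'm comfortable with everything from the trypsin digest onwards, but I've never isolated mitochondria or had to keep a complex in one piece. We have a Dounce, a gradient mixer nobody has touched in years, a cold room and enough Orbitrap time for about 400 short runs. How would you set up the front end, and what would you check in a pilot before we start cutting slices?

I'd run three differentiations with 32 slices per time point, which uses 384 runs. Buy precast 3 to 12% native gels for reproducibility.

Dounce fresh cells in cold hypotonic buffer, restore sucrose to 250 mM, clear at 800 g and pellet at 10,000 g, ten minutes each. Snap-freeze the pellets, then solubilise together with digitonin, clear at 20,000 g, add Coomassie (for blue native only) and load 50 to 100 µg.

Pilot days 0 and 30, since cardiomyocytes are harder to break. Check breakage and yield, try 4, 6 and 8 g digitonin per gram of protein, and blot for NDUFS3 and ATP5A. Choose the lowest ratio that extracts well while preserving supercomplexes. Run the same extracts on high-resolution clear-native gels too, because Coomassie can release F1 that looks just like an assembly intermediate. If blue native shows more free F1 at either stage, cut your slices from clear-native gels, after checking that Complex I resolves well.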